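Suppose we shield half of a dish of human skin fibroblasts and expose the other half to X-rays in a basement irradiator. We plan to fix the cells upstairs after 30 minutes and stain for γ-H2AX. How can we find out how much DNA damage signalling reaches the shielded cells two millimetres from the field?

Staining records the response at fixation, so it reflects everything since exposure, including the trip upstairs. In brain endothelial monolayers at 30 minutes, movement lowers distant counts relative to the field's border. Unirradiated shams have no induced signal to lose, so subtracting them cannot restore it.

It follows that fibroblasts need their own comparison: carried against still dishes, each with shams, in at least three independent runs. Blindly score distant percent-positive nuclei minus sham, without border normalisation. Unless both groups clearly exceed shams and agree within a preset margin, keep dishes warm and motionless, and fix downstairs.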